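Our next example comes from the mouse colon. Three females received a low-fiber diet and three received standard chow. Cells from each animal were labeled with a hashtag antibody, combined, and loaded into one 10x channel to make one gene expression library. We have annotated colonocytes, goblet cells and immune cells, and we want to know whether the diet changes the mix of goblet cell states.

Before clustering, ask what else differs between the groups. When each diet has its own library, genes such as Cmss1 and Cdk8 can be elevated in every cell type of one preparation and create a false diet cluster. You would then search unrelated cell types for a shared shift. But these six mice went through one channel. Their cells shared reverse transcription, amplification and sequencing, so there is no difference between libraries to mistake for diet. We can use the ordinary workflow.

First, call the hashtags, discarding droplets with two tags or no clear tag. Filter out poor cells using detected genes and mitochondrial fraction, and confirm that every mouse is reasonably represented.

Second, take the goblet cells, normalize them, and select variable genes afresh. The genes that distinguish goblet cells from lymphocytes are not necessarily those that distinguish one goblet cell from another. Apply your customary exclusions, such as mitochondrial, ribosomal and dissociation genes, and keep about 2,000 features.

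Third, scale, run PCA, build the neighbor graph and cluster. Try a few resolutions, and name the groups that remain stable and have interpretable markers. There are no batches to integrate.

Fourth, calculate the fraction of each mouse's goblet cells that falls in each state. Compare the three low-fiber values with the three chow values, using a tool such as propeller. Your replicates are the animals, so plot all six points. With so few mice, expect to detect only large changes.

Finally, for expression differences, sum the counts per mouse within each state and analyze them with edgeR or DESeq2. If a gene rises consistently with diet in goblet cells, colonocytes and immune cells alike, that breadth gives you no reason to blame library preparation. Follow it up as a candidate response to the diet.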